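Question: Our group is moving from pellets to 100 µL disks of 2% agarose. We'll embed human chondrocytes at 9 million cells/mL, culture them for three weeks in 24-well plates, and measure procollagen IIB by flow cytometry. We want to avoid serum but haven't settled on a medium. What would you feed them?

Best answer: Spreading formerly aggregated cells through a gel can make a previously adequate medium insufficient, possibly by removing their contacts. But it takes a susceptible cell type. Marrow mesenchymal stem cells expanded without serum are one: they can die in agarose on pellet medium, and are given 5% defined expansion medium to prevent it.

You are embedding chondrocytes, which survive these very conditions without that addition, so use standard serum-free pellet medium. A suitable recipe is high-glucose DMEM with 1% insulin-transferrin-selenium, 1 mM pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, antibiotics, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Replace it daily for the first three days, then every two to four days until harvest.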